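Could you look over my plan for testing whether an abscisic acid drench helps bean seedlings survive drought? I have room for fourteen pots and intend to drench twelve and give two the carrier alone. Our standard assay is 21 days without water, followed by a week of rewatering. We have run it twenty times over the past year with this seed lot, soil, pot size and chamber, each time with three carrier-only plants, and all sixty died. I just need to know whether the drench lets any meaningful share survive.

Your allocation is reasonable. Two controls would be too few if the lethal drought came from an outside report or a handful of plants, since untreated survivors could then pass for rescued ones. You have sixty recent deaths in this very setup, so you can proceed as planned.

1. Write down the baseline. With all n controls dead, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). For sixty, that is about 5%. Use this figure when judging the drench.

2. Choose the two control pots by lot and randomize all fourteen positions. Keep seedling age, starting soil moisture and drench volume at their usual values so that your records remain comparable.

3. Define survival beforehand, using the same criterion as in earlier runs. Choose an injury measure too, such as the fraction of leaf area lost, and apply it to both groups. A plant that recovers may still be damaged.

4. Fix the decision rule now. If each treated plant had only a 5% chance, three or more survivors out of twelve would occur about 2% of the time, whereas two or more would occur about 12% of the time. Take at least three as evidence of protection.

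5. Run the standard assay. The two controls serve as a rough check that it behaved normally. If either lives, look for a change in conditions before relying on the earlier runs.

6. Report the treated, concurrent control and historical counts separately, and state that the test used the historical upper limit.

This design has about a 98% chance of meeting the threshold if treated survival is truly one half, and about 85% if it is 35%. It could easily miss a smaller benefit, so fewer than three survivors would not prove the drench useless.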